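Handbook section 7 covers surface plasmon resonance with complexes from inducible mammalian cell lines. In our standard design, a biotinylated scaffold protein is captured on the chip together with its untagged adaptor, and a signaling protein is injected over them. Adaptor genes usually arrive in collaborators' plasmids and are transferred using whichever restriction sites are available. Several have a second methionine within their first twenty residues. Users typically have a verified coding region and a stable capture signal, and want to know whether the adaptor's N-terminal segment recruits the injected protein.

A flat sensorgram could be reported as "no binding" when the segment under test never reached the chip. Bases carried over ahead of the gene may shift initiation downstream, and the shortened adaptor can still bind the scaffold.

1. Remove inherited upstream bases before making the line, leaving the cloning site and a Kozak element. Many remnants are harmless and the evidence for this mechanism is limited, but removal is cheap.
2. Retain the native second residue and leave the N-terminus untagged, because alterations there can themselves impair function.
3. Build an adaptor that starts at the internal methionine, to provide a size and function reference. Sequence both constructs from promoter through downstream junction.
4. Compare the purified complexes on a gel resolving 1–2 kDa, allowing 0.11 kDa per missing residue. Expect a single band above the reference. Check doublets or matching bands by mass spectrometry, since even the strongest band may be truncated.
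5. Inject over scaffold alone, intact complex and truncated complex. If all three respond alike, confirm the adaptor's N-terminus before accepting the negative result.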